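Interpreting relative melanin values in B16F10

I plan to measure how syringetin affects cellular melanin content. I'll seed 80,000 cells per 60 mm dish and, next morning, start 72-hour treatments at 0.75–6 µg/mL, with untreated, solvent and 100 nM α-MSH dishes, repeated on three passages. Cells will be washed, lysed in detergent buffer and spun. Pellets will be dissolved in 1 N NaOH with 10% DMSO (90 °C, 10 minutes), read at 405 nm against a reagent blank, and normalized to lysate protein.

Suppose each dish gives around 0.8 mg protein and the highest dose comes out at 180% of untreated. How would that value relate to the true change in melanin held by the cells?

Let's start with what syringetin might do besides changing pigment. If it killed cells or slowed growth, protein would fall and melanin per milligram could rise. To produce 180% from unchanged total melanin, protein would have to drop to about 56% of untreated, or roughly 0.44 mg. We have around 0.8 mg in every dish, so that explanation fails. The solvent dishes cover any effect of the vehicle itself.

Next, syringetin is a flavonol, and flavonols turn yellow in alkali, so could it contribute at 405 nm? It would have to supply absorbance equal to 80% of the untreated pellet's. The top dose puts roughly 25 µg in a dish, assuming 4 mL of medium, but most leaves with the medium and washes. Detergent should then take most of the cell-associated compound into the supernatant, and hot NaOH tends to degrade flavonols. We would need a few percent of the whole dose, as a rough estimate, to survive all of that in the pellet, which is unlikely.

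Then we have the lysis, spin and heating. Detergent releases protein while insoluble melanin pellets, and hot NaOH with DMSO dissolves that pigment. Losing a similar fraction from each dish cancels in the ratio. Residual cell debris can add a little absorbance that the reagent blank misses, but equal protein suggests similar debris, and this would pull the ratio slightly towards 100%. If a tenth of the untreated reading were background, for example, the true value would be about 189%.

We can therefore read 180% as a fair estimate of the real change: the treated cells hold about 1.8 times as much melanin, an increase of roughly 80%, both per milligram of protein and per dish. This describes pigment retained at 72 hours and excludes any released into the medium, which suits the question you are asking.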